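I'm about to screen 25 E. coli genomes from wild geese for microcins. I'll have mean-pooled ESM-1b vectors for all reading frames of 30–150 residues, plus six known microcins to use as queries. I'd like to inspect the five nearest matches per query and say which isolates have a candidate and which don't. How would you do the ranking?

The usual choice is cosine distance, but it can exclude a real microcin from your top five with all six queries. Sort by ascending Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance instead, keeping the vectors unnormalized. Expect to recover about nine targets in ten. Results differ between labs, so check that your pipeline retrieves known microcins from a whole genome, excluding self-matches. If it fails, compare metrics and examine your reading frames and embeddings. If it succeeds, report goose isolates without credible hits as not detected.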